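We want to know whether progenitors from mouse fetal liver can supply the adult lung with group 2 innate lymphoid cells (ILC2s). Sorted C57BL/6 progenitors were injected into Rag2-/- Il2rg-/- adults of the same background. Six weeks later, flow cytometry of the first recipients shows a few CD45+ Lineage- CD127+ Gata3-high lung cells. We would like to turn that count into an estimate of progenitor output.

Start with what enters the gate. Both strains carry CD45.2, so:

Observed count = donor cells + host cells.

Equating the count with output assumes that the host term is zero. Yet these hosts can retain immature Lineage- CD127+ lung cells, some Gata3-high. When the total is small, the donor term could be the one that is zero. Averaging more recipients cannot remove a contribution they all share.

The host cells lack ST2 and CD25, so demanding both should shrink their term to almost nothing. The procedure follows from this.

1. Stain recipients alongside untransplanted hosts and hosts given wild-type marrow, all conditioned alike.
2. Count Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+ cells per lung.
3. Verify that this gate is nearly empty without a graft and well filled after wild-type marrow.
4. Calculate mature output = recipient count − mean untransplanted count, accepting only a clear excess.

Gata3-high cells without the two markers remain unassigned until sorted and genotyped. Evidence for the host term is descriptive, and some laboratories find none, so measure it in your own animals.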